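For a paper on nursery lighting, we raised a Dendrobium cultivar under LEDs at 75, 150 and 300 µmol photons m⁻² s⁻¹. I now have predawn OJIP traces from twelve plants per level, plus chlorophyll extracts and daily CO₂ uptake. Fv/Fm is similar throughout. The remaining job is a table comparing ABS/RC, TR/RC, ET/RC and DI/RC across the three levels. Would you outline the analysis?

Give the table two columns for each flux, one conventional and one corrected for photosystem II connectivity. Conventional values are too low when neighbouring units exchange excitation, and your dimmest plants may be the best connected. The resulting bias can shift group ratios by roughly a quarter and overturn a trend. Similar Fv/Fm does not exclude it.

Work plant by plant, starting all calculations from the 50 µs reading, F50. You also need F100 and F300, the 2 ms value FJ, and the peak Fm.

1. Normalise the J step as VJ = (FJ−F50)/(Fm−F50).
2. Express the 100 µs rise as W = (F100−F50)/(FJ−F50).
3. Predict that rise without connectivity as WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5).
4. Derive C = (WE−W)/[VJ×W×(1−WE)] and connectivity p = C/(C+VJ), reviewing traces with negative or extreme values.
5. Multiply the plant's four fluxes by its 1 + C.

Analyse p and both flux columns across light levels. Fv/Fm stays unchanged. Because the correction lacks independent verification, identify any altered conclusion as model-dependent, and use your chlorophyll data and CO₂ gain per absorbed photon to judge which version is more plausible.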